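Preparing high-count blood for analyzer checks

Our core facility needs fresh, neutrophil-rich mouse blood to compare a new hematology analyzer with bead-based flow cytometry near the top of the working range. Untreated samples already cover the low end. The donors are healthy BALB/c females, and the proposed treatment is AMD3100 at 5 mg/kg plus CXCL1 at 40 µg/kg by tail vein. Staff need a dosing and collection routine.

1. Draw up the agents separately. Sharing a syringe saves an injection, but simultaneous delivery of these doses can cause rapid death, including in wild-type animals.
2. Administer AMD3100 and start a 20-minute timer for that donor. Give CXCL1 when it ends. This sequence has been tolerated, while shorter waits and the opposite order are not established.
3. Verify the routine in a few donors first. The warning has a narrow basis, mainly in irradiated C57BL/6 males, and experience elsewhere is mixed, so the risk to our mice is unknown. Set humane endpoints in advance and stay with the animals after CXCL1. If distress appears, halt and review dose, route and spacing.
4. Sample pilot donors before treatment and one, two and three hours after CXCL1. The highest absolute count sets the collection time.
5. Plan on roughly 10 to 14 times the resting count, adjusting from the pilot. The agents are about additive, giving at most around double the single-agent response. If an eightfold rise covers the range needed, one agent may be enough.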